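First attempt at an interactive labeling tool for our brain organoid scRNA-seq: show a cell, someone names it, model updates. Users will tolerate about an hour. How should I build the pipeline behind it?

I would precompute everything slow and retrain a small model live, budgeting for 150 to 200 labels.

1. Remove poor cells and doublets, normalize, and compute 30 to 50 PCs from 2,000 variable genes. Use Harmony if batches separate.
2. Seed with two cells from each of about 20 clusters.
3. Fit a random forest or class-weighted logistic regression every ten labels. The forest usually picks better cells.
4. Query the smallest gaps between the top two probabilities, spread across clusters, plus 20% random cells. Settling for moderately uncertain cells to dodge junk can do worse than random.
5. Show markers averaged over neighbors and UMAP position. Allow "unsure", "doublet", "stressed" and "new type", since organoids contain ambiguous states.
6. Save every answer, and reserve 30 random cells for a rough accuracy check.

Simulate it against random picking on annotated data first. If users only need broad types, naming whole clusters is faster.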